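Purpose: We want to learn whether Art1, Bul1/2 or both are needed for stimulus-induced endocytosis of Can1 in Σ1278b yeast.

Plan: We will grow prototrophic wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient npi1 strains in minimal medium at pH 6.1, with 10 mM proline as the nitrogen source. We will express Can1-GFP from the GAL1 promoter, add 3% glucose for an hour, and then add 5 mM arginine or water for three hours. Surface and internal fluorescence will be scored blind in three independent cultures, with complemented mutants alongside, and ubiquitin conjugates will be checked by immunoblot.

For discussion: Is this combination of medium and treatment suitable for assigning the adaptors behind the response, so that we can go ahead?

Arginine will act on our cells in two ways. As a substrate, it shifts Can1 into conformations that an adaptor can recognize, and as a nitrogen source, it should stimulate TORC1 and relieve the inhibition of Art1 and the Bul proteins by Npr1. That suits our purpose, because both candidate routes get a chance to act. Proline should keep them largely quiet beforehand, and our prototrophs need no amino acid supplements that might trigger them early. We won't separate transport from nitrogen signaling, but we don't need to in order to name the adaptors.

Glucose also does more than shut off GAL1. It changes Snf1 signaling and sends several transporters to the vacuole, so it could cause some Can1 internalization itself. However, each strain's water control gets the same glucose for the same time, so any additional loss can be attributed to arginine. The hour's delay should also let most newly made Can1 reach the surface, making it unlikely that we will mistake diversion from the Golgi for endocytosis.

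Deleting BUL1 and BUL2 should stabilize Gap1, which also carries arginine, so uptake may differ between strains. That would tend to preserve arginine entry, though, and at 5 mM Can1 should be saturated in all of them. A failure to deliver the stimulus is therefore an unlikely explanation for a block. Nothing about pH 6.1 should prevent proton-coupled uptake either.

GFP survives in the vacuole after Can1 is degraded, so some internal signal may predate the treatment. Our water controls account for that too, and we are scoring the surface as well. The triple mutant will expose redundancy, complementation will tie defects to the deletions, and npi1 with the immunoblots will test the link to ubiquitination by Rsp5.

We can be fairly confident that this medium and treatment will identify the adaptors needed for the arginine response, and we should go ahead as planned.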